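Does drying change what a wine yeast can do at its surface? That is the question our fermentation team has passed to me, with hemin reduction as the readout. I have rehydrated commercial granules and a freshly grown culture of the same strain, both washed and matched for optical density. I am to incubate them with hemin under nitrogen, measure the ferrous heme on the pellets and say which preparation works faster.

What worries me is that drying stresses membranes. The 40% pyridine used for total heme inflates ferrous readings from yeast, probably by making cells leak, so I might end up comparing fragility.

I want the mildest wash that gets the heme off. With deoxygenated solutions and no ferricyanide, I'll treat pellets with 10% pyridine in 0.2 M NaOH for 1–2 minutes and centrifuge promptly. Extra pyridine must wait until I have drawn off the supernatant. Four volumes of that, one of phosphate-buffered saline and three of 40% pyridine in 0.2 M NaOH make the final 20%.

I'll read each extract sealed, add dithionite and read again. The first corrected A557 over the second, times 100, is the percentage reduced. I'll compare slopes across several hours, as neither preparation need start at zero.

This concentration has had little validation, so both preparations get a pilot at 10%, 20% and 40%. I'll take the weakest giving flat repeat scans and adequate total heme, remembering that flat scans cannot reveal reduction already completed during extraction.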